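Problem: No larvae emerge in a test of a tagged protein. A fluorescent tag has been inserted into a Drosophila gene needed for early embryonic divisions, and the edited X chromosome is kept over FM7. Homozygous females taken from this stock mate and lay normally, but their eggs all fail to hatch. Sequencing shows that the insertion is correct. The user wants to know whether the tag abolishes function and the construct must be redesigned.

Blaming the tag now could discard a partly functional allele. Apparent viability can depend on the parental balancer even in homozygotes that did not inherit it, and further collections from that stock cannot reveal this. The effect rests on limited C. elegans evidence, so check whether it applies here. Cross unbalanced heterozygous females to tagged males, identify homozygous daughters by genotyping, and measure the fraction of their eggs that hatch. Accept complete lethality if this route also gives none. Until then, record the zero as FM7-derived, with the balancer a possible contributor.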